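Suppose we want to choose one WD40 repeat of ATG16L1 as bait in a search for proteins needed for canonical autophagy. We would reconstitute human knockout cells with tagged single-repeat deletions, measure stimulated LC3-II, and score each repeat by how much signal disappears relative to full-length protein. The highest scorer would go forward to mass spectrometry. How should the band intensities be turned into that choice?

Let F, R and D be lipidation with full-length, repeat-deleted and whole-domain-deleted protein. Your score splits as F − R = (F − D) + (D − R). The last term compares two proteins that both lack the repeat, so it cannot measure need for it.

In reconstituted HeLa knockouts, R is essentially zero, while D is positive but rises late, with basal turnover reduced. Labs' results differ, so check all three in your cells over 0–12 hours of starvation, and measure basal turnover. If D exceeds a near-zero R, as expected, discard the ranking and use the intact domain as bait.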